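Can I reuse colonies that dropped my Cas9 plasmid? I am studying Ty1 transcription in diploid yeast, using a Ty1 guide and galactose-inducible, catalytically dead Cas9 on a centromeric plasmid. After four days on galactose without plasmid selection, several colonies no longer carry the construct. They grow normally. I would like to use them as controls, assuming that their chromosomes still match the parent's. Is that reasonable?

Best answer: Yes, go ahead after your usual strain checks. The time to worry is when active Cas9 has been cutting dispersed repeats. Survivors of that treatment have mostly lost CAS9 yet still carry a few alterations each, probably because the cutting itself removes the gene.

Your protein is catalytically dead, so it binds Ty1 without cutting it. Centromeric plasmids are routinely lost during unselected growth, which is enough to explain your colonies. Treat them as ordinary plasmid segregants, and use a few independent ones as controls.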